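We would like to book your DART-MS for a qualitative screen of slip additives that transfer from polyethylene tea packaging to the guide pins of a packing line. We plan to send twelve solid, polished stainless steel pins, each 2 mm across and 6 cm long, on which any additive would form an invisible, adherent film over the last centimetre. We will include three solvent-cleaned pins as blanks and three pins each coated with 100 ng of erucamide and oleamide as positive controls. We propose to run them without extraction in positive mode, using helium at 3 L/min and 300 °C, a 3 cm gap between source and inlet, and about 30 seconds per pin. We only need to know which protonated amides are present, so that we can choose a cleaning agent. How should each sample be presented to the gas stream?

A pin 2 mm across is close in size to the glass capillaries routinely used to introduce DART samples, so helium should flow around it and carry desorbed material on to the inlet. A 3 cm gap leaves ample room, and the 6 cm length lets me grip the clean end while keeping the holder out of the hot gas.

The difference I need to consider is that steel takes up and conducts more heat than a hollow glass tube, so the surface will lag behind the gas. But stainless steel is a fairly poor conductor for a metal, the last centimetre weighs only about a quarter of a gram, and helium transfers heat well. The amides also need not reach 300 °C to desorb from a thin film. I expect the signal to build over several seconds, with oleamide probably ahead of erucamide, and 30 seconds should be enough. Your coated pins have the same thermal behaviour as the samples, so they already test this.

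Polished steel has no pores to retain the additives, and an adherent film will not blow off as a powder might. Extraction would mostly dilute material that is already well placed for analysis. Both amides protonate readily, giving m/z 282.28 for oleamide and 338.34 for erucamide, and I expect 100 ng to be easy to see. They are common background ions from laboratory plastics, but your cleaned pins provide the comparison for that. Small differences in position will change intensity, which matters little when you only need identities.

I am confident that direct presentation suits these samples, so I would go ahead with your settings. I would clamp each pin by its clean end, perpendicular to the stream and about midway between source and inlet, with the middle of its last centimetre on the gas axis. I would hold it there for the 30 seconds, presenting samples, blanks and positive controls in the same way.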